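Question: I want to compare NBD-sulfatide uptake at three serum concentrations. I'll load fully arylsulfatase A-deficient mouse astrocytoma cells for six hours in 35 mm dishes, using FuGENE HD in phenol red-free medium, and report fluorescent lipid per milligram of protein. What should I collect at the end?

Best answer: Background from phenol red is no concern with your medium. Ask instead whether harvesting could leave behind label that belongs in your total, as when a digested protein complex sheds a labeled fragment and only its main gradient peak is collected.

Cells that degrade NBD-sulfatide export most of the fluorescent products, which is why turnover is measured in chase medium. That loss requires breakdown, though. Your line lacks the enzyme and releases almost no products, so they cannot drain your uptake signal.

Just collect washed cells. Load each dish with 5 nmol in 1.5 µL methanol mixed with 1.5 µL FuGENE HD, which delivers this anionic lipid three to four times as well as albumin. After six hours, discard the medium, wash, extract and normalize to protein.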